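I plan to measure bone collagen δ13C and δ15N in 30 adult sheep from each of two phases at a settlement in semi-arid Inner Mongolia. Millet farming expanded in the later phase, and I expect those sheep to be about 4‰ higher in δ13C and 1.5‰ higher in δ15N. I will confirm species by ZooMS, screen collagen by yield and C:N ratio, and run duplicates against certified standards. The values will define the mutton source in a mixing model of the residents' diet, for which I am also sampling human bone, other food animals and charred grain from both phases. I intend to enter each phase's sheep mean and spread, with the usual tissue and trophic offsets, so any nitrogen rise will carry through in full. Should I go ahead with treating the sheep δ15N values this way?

A rise of 4‰ in carbon alongside 1.5‰ in nitrogen would fit sheep eating more millet fodder or stubble from manured fields. It could also reflect drier pasture with more wild C4 plants. I couldn't separate those histories from the sheep alone, but the mixing model doesn't need me to. Either would change the nitrogen in the forage, and so in muscle as well as collagen. People eating that mutton would take in the higher value whatever caused it.

The more troubling possibility is a rise in bone that the meat didn't share. Nursing could leave a misleading signal in young animals, but mine are adults. Goats mistaken for sheep could shift one phase's mean, which ZooMS deals with, and the yield and C:N screens should exclude badly degraded or contaminated collagen. Duplicates and standards should keep analytical error well below 1.5‰. Muscle turns over faster than bone, so fattening just before slaughter could separate the two, but I have no particular reason to expect a large nitrogen mismatch confined to one phase. Collagen remains a reasonable proxy for mutton eaten over many years.

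Millet would be feeding the people as well as the flock, though. If manuring raised its δ15N, human values could rise through both grain and meat, and I might mistake that for greater meat consumption. That would be a real flaw if I held the plant baseline fixed. I am measuring charred grain and the other animals in both phases, so each route gets its own value. Nor is this double counting, since the model weights each food by its contribution. Subtracting the sheep's rise as an environmental effect would actually introduce an error, leaving the model to explain that part of the human signal by changing the diet.

Later mutton will also sit closer to millet in carbon, which may widen the estimated contributions. That would be real overlap between the foods, and entering the spreads lets the model show it.

I am fairly confident that the treatment is right, and more confident of that than of any explanation for the rise. I'll go ahead with each phase's measured sheep mean and spread, apply the usual offsets, and let whatever nitrogen difference I find carry through in full.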